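Why would a peptide seem to bind far more metal than it has room for? I've been reading about X-ray measurements of aggregates, where the probable answer is salt lodged among the peptides and counted as bound. My general note is that being present in a sample doesn't establish which part something belongs to.

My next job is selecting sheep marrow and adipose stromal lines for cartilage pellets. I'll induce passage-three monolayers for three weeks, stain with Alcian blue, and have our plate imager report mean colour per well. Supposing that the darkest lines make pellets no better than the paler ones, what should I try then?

Mean colour also ignores compartments, so signal from the wrong one would be credited to the right one. My bound metal is dye in matrix, and my lodged salt would be dye in cells. Poor horse lines can equal good ones through intracellular blue alone. In sheep I can only suspect this, but it would promote useless lines.

Fortunately, I need no scattering model to separate my compartments. I'll keep the wells unextracted, code them, and compare brightfield with phase contrast at 10× and 20×. If I'm right, the dark failures should show blue cells with clear gaps. I'll then classify by location first, rerank on extracellular matrix alone against uninduced controls, and test the new choices in 28-day pellets with safranin O and type II collagen staining.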